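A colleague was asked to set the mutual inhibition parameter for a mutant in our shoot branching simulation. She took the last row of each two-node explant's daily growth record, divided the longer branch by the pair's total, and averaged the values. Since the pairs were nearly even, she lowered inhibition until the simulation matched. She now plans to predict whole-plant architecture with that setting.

The parameter is not yet justified. Even pairs also arise when a strongly dominant branch stops and the other bud grows afterward. Fitting that outcome as weak inhibition would carry the wrong mechanism into every prediction.

She should return to the daily rows and plot one bud against the other, explant by explant. If the joined points mostly climb the diagonal, her reading stands. If many skirt an axis and then veer toward the diagonal, she should plot her ratio over time. A rise and subsequent fall exposes catch-up, and the model should then be fitted to the time courses, allowing for branch arrest.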